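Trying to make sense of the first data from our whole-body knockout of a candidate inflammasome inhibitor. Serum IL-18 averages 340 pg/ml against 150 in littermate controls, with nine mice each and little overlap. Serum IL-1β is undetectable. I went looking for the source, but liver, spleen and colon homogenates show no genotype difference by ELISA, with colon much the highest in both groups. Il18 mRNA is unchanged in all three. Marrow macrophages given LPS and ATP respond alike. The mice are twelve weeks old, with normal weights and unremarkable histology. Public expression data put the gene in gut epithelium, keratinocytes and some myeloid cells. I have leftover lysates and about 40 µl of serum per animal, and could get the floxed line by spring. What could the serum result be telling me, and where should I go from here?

Your result fits a modest rise in basal inflammasome activity, and my first bet for the source is gut epithelium, followed by skin. Both store pro-IL-18 but make little IL-1β at rest, and serum IL-1β is usually undetectable anyway. Homogenate ELISAs can largely measure that store, so releasing slightly more could double serum levels without changing tissue protein, mRNA or histology. Commensals also induce gut IL-18 in both genotypes, which may hide a small colon difference even between cohoused littermates.

Myeloid cells remain possible, because LPS plus ATP tests only NLRP3, usually at a strength that would hide a lowered threshold. The other alternative is slower clearance, particularly through increased IL-18 binding protein (IL-18BP).

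I would measure release next. Culture washed colon, ileum and ear skin explants from five or six littermates per genotype, with several pieces per tissue. Sample at about 2 and 6 hours, normalize IL-18 to weight, and check LDH, since damaged cells spill precursor. Include wells with a caspase-1 inhibitor, such as 20 µM VX-765. Excess release that disappears with inhibitor would point to both source and mechanism.

Meanwhile, blot your lysates for 24 kDa precursor and 18 kDa mature IL-18. More cleavage would be encouraging, but a negative means little because the mature form leaves the cell and gut background is high. Aliquot the serum and spend it on IL-18BP first, remembering that a rise could also follow IL-18-driven interferon gamma. Retest macrophages with submaximal doses of NLRP3, NLRC4 and AIM2 triggers.

Order the floxed line now, provided a second cohort confirms the serum result, and let the explants choose between Vil1-Cre, K14-Cre and LysM-Cre. Use cohoused, sex-matched littermates and screen for Tritrichomonas, which raises gut IL-18 and can create cage effects. If the explants are uninformative, reciprocal marrow chimeras will separate hematopoietic from radioresistant sources in about ten weeks. If gut remains the suspect, consider germ-free rederivation, which takes several months. Repeat the ELISA and blot on whole ileum and colon from both genotypes, germ-free and normally housed. Wild-type background should nearly disappear without microbes and may expose a difference, though your phenotype could vanish too if it needs microbial ligands. Ultimately, loss of the serum difference on a Casp1 or Pycard knockout background would be your strongest evidence that this gene restrains an inflammasome.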